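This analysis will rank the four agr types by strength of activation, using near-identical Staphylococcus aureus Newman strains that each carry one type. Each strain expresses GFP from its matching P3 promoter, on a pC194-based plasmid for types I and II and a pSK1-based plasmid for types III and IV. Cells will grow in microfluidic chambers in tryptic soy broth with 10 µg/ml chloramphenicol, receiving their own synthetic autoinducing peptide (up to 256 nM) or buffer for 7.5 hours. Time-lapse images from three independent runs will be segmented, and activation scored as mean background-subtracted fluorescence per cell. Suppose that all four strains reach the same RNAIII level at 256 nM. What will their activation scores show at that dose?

RNAIII is transcribed from the chromosomal P3 promoter, whereas GFP comes from separate copies of P3 on a plasmid. Fluorescence therefore reflects roughly the activity per promoter multiplied by the number of reporter copies. Equal RNAIII gives equal fluorescence only if reporter dosage is comparable.

Here it is unlikely to be. The pC194 replicon is a multicopy rolling-circle type, typically present at roughly fifteen to a few tens of copies per cell. The pSK1 replicon is a low-copy theta type, present at roughly five. Exact values depend on the derivative and growth conditions, but even a twofold difference would create a convincing false ranking. Using the same chloramphenicol concentration maintains both plasmids without equalizing their numbers. Competition for phosphorylated AgrA could make the output less than proportional to dosage, but is unlikely to erase the gap in strongly induced cells.

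The planned corrections would leave this bias in place. Subtracting background or buffer fluorescence removes an offset, whereas dosage multiplies the signal. Dividing by the buffer value could cancel dosage in principle, but uninduced fluorescence may lie close to autofluorescence, and basal activity may differ between types. Differences in growth rate could also alter GFP dilution, although in near-identical strains with equal RNAIII these should be small beside the plasmid effect.

At 256 nM, types I and II will most likely score well above types III and IV, by roughly severalfold, despite identical RNAIII levels. Scores should be much closer within each pair, and the split will recur in all three runs because it follows the backbone. A valid ranking requires all four reporters on one backbone or at the same chromosomal site, ideally checked by RNAIII RT-qPCR. The existing strains can support comparisons within each pair and, more cautiously, half-maximal doses from curves normalized to each strain's own plateau.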